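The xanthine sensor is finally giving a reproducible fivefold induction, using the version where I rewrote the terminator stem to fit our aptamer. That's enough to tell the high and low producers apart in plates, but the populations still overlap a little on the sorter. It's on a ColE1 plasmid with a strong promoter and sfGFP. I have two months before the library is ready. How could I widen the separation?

I'd first reduce the variation between cells, since fivefold is often enough once the peaks are narrow.

- Add a constitutive red protein to the same plasmid and gate on the green to red ratio, which corrects for copy number and size.
- Harvest at a fixed OD, gate tightly on singlets, and keep cultures dilute to limit xanthine sharing.
- If the low population sits well above autofluorescence, try two weaker promoters and a p15A or pSC101 backbone to reduce burden.
- If leak remains, test a few longer U tracts. A rewritten stem can leak even when fully paired, so also compare yours with the original, both without the aptamer. If yours is leakier, restore original pairs where the design allows.

Compare versions with a mock sort of marked high producers mixed 1:100 with low ones, and freeze the design by week six. Even with some overlap, two or three rounds collecting the top few percent should enrich well.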